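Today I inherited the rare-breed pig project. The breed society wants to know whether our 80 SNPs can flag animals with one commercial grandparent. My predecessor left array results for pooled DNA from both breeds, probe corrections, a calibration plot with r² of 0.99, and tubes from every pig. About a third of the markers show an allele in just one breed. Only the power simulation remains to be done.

Are those alleles really exclusive? Pools might miss a few copies, inflating Fst despite that plot, and holding pools back wouldn't reveal it. I can't borrow a reliable correction, so I'll genotype some pools' pigs separately and see how much panel Fst changes against an unchanged comparator.

Next I'll turn apparent fixation into 0.025 or 0.975. For each frequency f, I'll take the first Beta(kf, k(1 − f)) draw that narrows the breed gap, trying k = 200 and going lower until Fst sheds at least the excess. Only then will I simulate crossbreds, marking my inputs as intentionally pessimistic.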